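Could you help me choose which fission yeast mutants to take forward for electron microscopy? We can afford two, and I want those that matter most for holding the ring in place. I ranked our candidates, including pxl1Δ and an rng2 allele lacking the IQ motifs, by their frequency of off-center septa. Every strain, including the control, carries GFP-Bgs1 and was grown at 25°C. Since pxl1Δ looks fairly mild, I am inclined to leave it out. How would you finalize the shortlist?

Keep pxl1Δ in contention. GFP-Bgs1 partly rescues its ring sliding and septation defects, so your ranking probably undervalues it. Having the fusion in the control does not fix this, because control septa are already centered. The fusion reportedly helps the rng2 mutant too, and unequal rescue could change the order of your candidates.

1. Obtain each candidate and the control with untagged Bgs1, keeping all other markers the same. This matters more than anything else, since scoring more tagged cells would only make a biased ranking more precise.
2. Grow the tagged and untagged versions side by side in independent replicates. Stain with Calcofluor White so that all are scored by the same signal.
3. Record cell length L and the distance d from septum to nearest tip. Calculate 100 × (L/2 − d)/L, plot the distribution, and find the fraction above 10%. Tally cells with one septum and with several separately. In untagged pxl1Δ, expect roughly a third of septa to exceed the threshold and nearly half of cells to be septated.
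4. For each candidate, calculate (tagged mutant − tagged control) − (untagged mutant − untagged control), with a confidence interval across replicates. Negative values indicate suppression, and positive values indicate aggravation. The pxl1Δ evidence comes from a single construct, so let this test tell you what your fusion does in each mutant.
5. Rank the candidates again using only the untagged differences.
6. Confirm that rings really slide in the leaders by filming a ring marker about every three minutes from spindle appearance, with Bgs1 untagged. Check each marked strain against its unmarked parent. Avoid C-terminally tagged Cdc15-GFP, which is lethal with pxl1Δ.

Send the top two confirmed mutants for microscopy in the untagged background. If you must book sooner, do not exclude pxl1Δ on its present score.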